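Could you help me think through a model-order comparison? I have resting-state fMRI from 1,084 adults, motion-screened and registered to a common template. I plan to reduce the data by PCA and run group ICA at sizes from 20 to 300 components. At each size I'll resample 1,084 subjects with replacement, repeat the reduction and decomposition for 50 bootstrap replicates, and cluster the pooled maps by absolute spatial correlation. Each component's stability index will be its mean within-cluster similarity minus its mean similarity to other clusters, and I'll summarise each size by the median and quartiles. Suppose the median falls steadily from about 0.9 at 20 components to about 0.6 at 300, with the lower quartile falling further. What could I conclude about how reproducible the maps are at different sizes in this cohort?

Resampling subjects and repeating both PCA and ICA tests the relevant thing: how much the maps change with the sample and the fitting. The first concern is whether 50 replicates estimate that well enough.

A well-recovered component contributes about 50 maps and 1,225 pairwise similarities, although those pairs are not independent. If its similarity varied between replicates with a standard deviation of 0.1–0.2, the uncertainty in its mean would be roughly 0.015–0.03. The median and quartiles across components should generally be comparably steady. Erasing a fall of 0.3 would require errors about ten times larger, aligned across successive sizes. More replicates would refine individual borderline components but are very unlikely to change the trend.

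The index also subtracts similarity to other clusters, so a decline could in principle reflect greater overlap between maps. Spatial ICA maps within a run are nearly uncorrelated, however, so the average between-cluster term should be small and cannot plausibly account for 0.3. Finally, bootstrap samples share subjects, so the values describe stability within this cohort and pipeline, and need not equal agreement with an independently scanned cohort.

The supported conclusion is that the typical map becomes less reproducible as model order increases, from highly stable at 20 components to moderately stable at 300. The steeper fall in the lower quartile shows that the loss is uneven, with a tail of particularly unstable components. At 300, half the components still score about 0.6 or better, and some may be excellent, so high-order maps should be selected by their individual indices. The curve does not identify a true number of networks or establish that stable maps are neural, but it is a sound comparison of reproducibility across sizes.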